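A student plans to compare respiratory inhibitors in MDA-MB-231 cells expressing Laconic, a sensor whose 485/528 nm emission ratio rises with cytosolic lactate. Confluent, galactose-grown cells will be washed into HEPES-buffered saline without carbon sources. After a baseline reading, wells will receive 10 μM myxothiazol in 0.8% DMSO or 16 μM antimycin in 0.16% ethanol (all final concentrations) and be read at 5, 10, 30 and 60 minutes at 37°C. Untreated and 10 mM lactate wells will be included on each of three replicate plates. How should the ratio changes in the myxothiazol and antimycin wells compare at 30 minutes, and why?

I start with the carbon. With no sugar in the saline, lactate must come from residual glycogen and metabolites, which are probably limited after growth on galactose. Myxothiazol blocks the Qo site of complex III and antimycin blocks the Qi site, and both doses should be saturating even after losses to plastic. Either stops mitochondrial NADH oxidation and diverts the same supply of pyruvate into lactate.

Next I ask whether that lactate stays where Laconic can see it. These cells express MCT4, so some will escape into the large, lactate-free bath. Export and dwindling stores could shrink the signal considerably by 30 minutes, but they should affect both treatments alike, and Laconic responds to submillimolar changes.

Finally, lactate becomes a fluorescence ratio, and here I notice the unmatched solvents. The DMSO is roughly 110 mM, but it crosses membranes quickly, so its osmotic effect should have passed. The ethanol is roughly 27 mM and could supply NADH, but these cells have little alcohol dehydrogenase activity. A direct solvent effect on the ratio is probably small, although it could matter if the lactate response is weak, and untreated wells would not reveal it.

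I therefore expect similar, modest ratio increases at 30 minutes, probably well below the 10 mM lactate response, because both drugs fully block the same complex in cells with the same reserves. I would check wells containing only 0.8% DMSO or 0.16% ethanol before attributing any gap to the inhibitors themselves.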